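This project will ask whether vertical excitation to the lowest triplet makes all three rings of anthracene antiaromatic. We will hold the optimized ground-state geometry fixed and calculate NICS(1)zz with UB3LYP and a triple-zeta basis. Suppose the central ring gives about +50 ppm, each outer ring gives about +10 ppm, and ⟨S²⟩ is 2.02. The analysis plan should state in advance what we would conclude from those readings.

**Primary comparison.** Before interpreting the outer rings, we will repeat the calculation with UHF at the same geometry and basis, using gauge-including atomic orbitals in both jobs. We will report both NICS(1)zz values, each taken as the negative of the out-of-plane shielding component 1 Å above the ring center.

**Rationale.** In vertical triplet anthracene and naphthalene, UB3LYP values are roughly 10–30 ppm more positive than those from full π-space CASSCF. This holds with negligible spin contamination, so an ⟨S²⟩ of 2.02 would not secure the label. A reading of +50 ppm survives a difference of that size, but one of +10 ppm does not.

**Decision rule.** A ring will keep its label if UB3LYP and UHF clearly agree in sign. If they disagree, or either is near zero, we will call the label method-dependent. We expect agreement for the central ring and a weakly aromatic UHF reading for the outer rings. We will neither treat the pair as bounds on CASSCF nor subtract a fixed correction.

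**Supporting index.** We will also extract isotropic NICS(1) for the outer rings, which reads nonaromatic with UB3LYP. Agreement between indices from one calculation would not count as validation of the method.

**Third opinion.** Resources permitting, we will run CASSCF(14,14) with gauge-including atomic orbitals, optimized for the triplet. This is feasible in Dalton with 6-311G(d), so we will adopt that basis and one geometry for all three methods. Only the orbital contribution to the shielding will be used. We expect nonaromatic outer rings, but will not treat this as the final word. UB3LYP may overstate antiaromaticity, or CASSCF, which lacks dynamic correlation, may understate it.

**Conclusion to be drawn.** The supposed readings would not establish that all three rings are antiaromatic. We would report an antiaromatic central ring and, given the expected sign disagreement, method-dependent outer rings.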